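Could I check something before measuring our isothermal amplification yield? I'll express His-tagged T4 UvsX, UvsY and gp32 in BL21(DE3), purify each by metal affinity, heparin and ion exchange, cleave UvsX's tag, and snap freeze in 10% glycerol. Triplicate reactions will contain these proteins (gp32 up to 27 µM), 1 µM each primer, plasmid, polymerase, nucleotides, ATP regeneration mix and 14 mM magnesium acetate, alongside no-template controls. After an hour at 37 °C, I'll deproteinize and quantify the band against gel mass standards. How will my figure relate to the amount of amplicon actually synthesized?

A stained band reports the mass of intact double-stranded product, and deproteinizing frees that DNA from gp32 and UvsX so that it runs and stains like the standards. For your figure to fall far short, much of the product would have to disappear before loading.

Could E. coli nucleases do that? Your gp32 reaches roughly 0.9 mg/mL, and an hour with magnesium would suit a contaminant. But it would have to follow the proteins through metal affinity, heparin and ion exchange, which should leave only traces. It would then have to consume a sizeable share of an abundant product, while gp32 coats and largely shields the single-stranded intermediates. Any slight primer loss would lower synthesis itself, which your gel would report correctly. So I don't expect nucleases to shift the comparison.

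Your figure should be a fair estimate of the full-length amplicon synthesized, within ordinary handling and densitometry error of roughly 20%. Keep the band within the standards' linear range, scale for the fraction loaded, and report the triplicate mean and spread.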